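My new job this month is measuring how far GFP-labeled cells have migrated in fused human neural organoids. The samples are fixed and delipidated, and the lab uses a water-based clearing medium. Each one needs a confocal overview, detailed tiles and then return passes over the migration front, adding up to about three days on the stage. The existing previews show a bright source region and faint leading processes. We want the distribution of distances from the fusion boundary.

I'll add EDTP (Quadrol) at 1% by weight to everything the organoids sit in, from matching medium to mounting gel to imaging bath. That means 1 g per 99 g of medium, followed by a refractive index check.

My instinct was just to use less light. But three days at room temperature will cost GFP signal too, and I'm visiting the faintest cells last. Losing them would make migration look shorter. EDTP should give me a brighter start and a slower decline, though I'll still ration exposure.

I'll equilibrate at 25 °C in the dark, refreshing daily until the organoids are clear, then set them at 4 °C in 2% agarose made with the same mixture.

There is little quantitative evidence over days, so spare sections go through the schedule first. I need EDTP, ordinary medium and ordinary medium adjusted to the EDTP mixture's pH. After equilibration I'll record baselines, then calculate what fraction of the background-subtracted signal survives. I'll measure section widths too, since any size change would distort my distances.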